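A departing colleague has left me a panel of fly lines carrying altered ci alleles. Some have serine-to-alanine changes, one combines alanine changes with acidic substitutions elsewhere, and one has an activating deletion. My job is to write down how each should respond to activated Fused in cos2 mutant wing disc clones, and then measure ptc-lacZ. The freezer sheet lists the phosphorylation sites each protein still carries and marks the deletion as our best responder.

The sheet tempts me to predict a rise wherever some sites remain, but I need a column for sites lost. I will check S218, S286/T294, S1230, S1382 and every other reported Fu site.

Without Cos2, intact Ci should still rise strongly. Alanine mutants missing a cluster will probably fall, perhaps by half, while the one with acidic mimics may barely move. If the deletion removes a cluster, I predict a fall or no change there too, however well it responds with Cos2. Cos2 probably helps Fu use an incomplete set of sites.

These predictions rest on thin evidence, so I will test each allele as the sole Ci source beside dose-matched wild type, in smo clones with and without Cos2. I will divide clone signal by same-experiment wild-type border signal, then test the difference with and without Fu two-sided. Wild type must rise. I will also stain full-length Ci for abundance and Engrailed in case the reporter saturates. Nothing gets labeled unresponsive until I compare its border with and without Fu kinase activity.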